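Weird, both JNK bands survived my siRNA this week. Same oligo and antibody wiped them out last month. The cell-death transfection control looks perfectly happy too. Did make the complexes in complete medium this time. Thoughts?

It's almost certainly the complete medium. Serum interferes with complex formation, and healthy cells in your death control mean the siRNA didn't get in, so there's no reason to doubt the oligo or antibody.

Dilute the siRNA and lipid separately in Opti-MEM or plain serum-free medium at last month's amounts, combine, and wait 5 to 20 minutes, depending on the reagent. The finished complexes can go onto cells in complete medium. Check that the death control is dying at 48 to 72 hours before you bother with the blot.

If it still looks happy, try fresh transfection reagent and lower-passage cells at 30 to 50% confluence.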